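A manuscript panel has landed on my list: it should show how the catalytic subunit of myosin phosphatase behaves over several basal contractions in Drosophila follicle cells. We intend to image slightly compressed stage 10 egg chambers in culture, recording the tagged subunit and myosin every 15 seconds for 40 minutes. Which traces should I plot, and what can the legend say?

I need two plots on one time axis. The whole basal mean alone would suggest a steady phosphatase, whereas at the myosin patch it oscillates, following myosin by around a minute.

For placement, I will try aligning each cell on its centroid, averaging myosin over time, and fitting a square within the half-maximum contour of the brightest medial patch. I will vary its size, then plot bleach-corrected, mean-normalized traces from the square above those from the full outline. An inert fluorophore will check for movement and focus effects, and antibody staining across pulse stages will check the tag's distribution.

The legend takes more care. Two accounts fit a level mean: phosphatase shifts into the patch from the surrounding basal surface, which I favor, or a little arrives from the cytoplasm and is lost in the average. I will compare integrated signal gained in the patch with that lost outside it. I will write "redistributes" only if they roughly match, and "becomes locally enriched" if they do not.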